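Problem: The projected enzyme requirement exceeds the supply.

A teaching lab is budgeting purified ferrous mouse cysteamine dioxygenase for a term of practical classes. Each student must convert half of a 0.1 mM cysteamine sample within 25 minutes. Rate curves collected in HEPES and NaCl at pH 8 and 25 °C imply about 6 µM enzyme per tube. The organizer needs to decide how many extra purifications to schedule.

Recalculate the budget for reactions in 55% glycerol before scheduling any purification. Plain-buffer rates overstate the need, because concentrated glycerol boosts kcat/KM around sevenfold, seemingly through more productive substrate binding at the iron. Include 688 µL of 80% glycerol per final milliliter and aerate gently. From [E] = 0.693/((kcat/KM) × half-life), roughly 1 µM ferrous enzyme should suffice. Small glycerol additions save little, while sucrose, PEG-200 and BSA reduce activity. The estimate rests on limited evidence, so confirm hypotaurine formation with and without glycerol before committing.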